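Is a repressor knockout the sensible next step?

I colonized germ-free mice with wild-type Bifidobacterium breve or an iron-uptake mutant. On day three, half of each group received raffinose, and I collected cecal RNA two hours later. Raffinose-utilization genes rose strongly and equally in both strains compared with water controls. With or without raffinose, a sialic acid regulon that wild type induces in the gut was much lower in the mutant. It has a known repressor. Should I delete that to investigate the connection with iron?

Yes, go ahead with the deletion.

A low host-induced regulon can mislead when an uptake mutant has become quiescent and no longer switches on anything. If your only evidence of activity were normal ribosomal or stringent-response transcripts, I would first ask you to induce an unrelated reporter in the mice, early and on day three. But your mutant answered a fresh raffinose dose as well as wild type did, inside the host and at the time you sampled. It is evidently able to induce genes, so a reporter would add little.

Delete the repressor in both backgrounds, and measure a target transcript in all four strains in culture and in the cecum. Culture confirms that the deletion really derepresses the target. If the gap between strains closes in mice, that supports a role for the repressor. If the double mutant is derepressed in culture but stays low in mice, look elsewhere.

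Also complement the transporter and, separately, try supplying iron. Rescue would implicate iron shortage, though the effect could still be indirect, for example through the amount of sialic acid the bacteria encounter.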